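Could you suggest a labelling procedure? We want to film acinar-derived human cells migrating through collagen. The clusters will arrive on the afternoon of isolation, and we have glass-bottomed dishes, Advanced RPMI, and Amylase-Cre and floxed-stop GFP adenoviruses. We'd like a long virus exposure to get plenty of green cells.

A long exposure also gives your material time to alter, and whatever remains active during a wait drifts away from its initial form. Stored PCR products can gain an extra base, probably from leftover polymerase, until the true fragment disappears.

In an incubator, your cells would drift towards a duct-like state, shutting down the amylase promoter that Cre depends on. Many cells worth filming would stay dark.

Fortunately, refrigeration keeps these cells acinar without preventing adenoviral transduction. Wash them twice in PBS on arrival, resuspend in cold serum-free medium, and add each virus at a multiplicity of 100. Leave them at 4°C overnight, since three hours is unreliable. Then wash and culture at 37°C with 5% serum. Expect nearly 30% to be green after five warm days, more than with warm exposure.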